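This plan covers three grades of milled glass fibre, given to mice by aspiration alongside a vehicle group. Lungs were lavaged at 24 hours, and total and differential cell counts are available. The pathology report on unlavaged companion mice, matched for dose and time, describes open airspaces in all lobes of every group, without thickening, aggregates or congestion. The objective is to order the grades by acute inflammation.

Lavage can understate inflammation enough to reverse a ranking when long fibres leave tissue thickened or congested, possibly because cells then fail to wash out. The companion lungs show no such lesions, so the usual analysis applies.

For each mouse, we will multiply total recovered cells by the granulocyte fraction. We will compare each grade with vehicle and with the other grades, then report their order by group mean, with confidence intervals. A low count will be read as a mild acute response, and no further animals are needed.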